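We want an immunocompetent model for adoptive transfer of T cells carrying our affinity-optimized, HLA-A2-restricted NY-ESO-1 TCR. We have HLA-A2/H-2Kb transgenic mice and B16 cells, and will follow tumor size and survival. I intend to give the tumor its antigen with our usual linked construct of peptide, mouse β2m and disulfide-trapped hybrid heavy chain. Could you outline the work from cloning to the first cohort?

Replace the antigen construct before you commit any mice. B16 cells given an NY-ESO-1 hybrid trimer with mouse β2m and a disulfide trap, or with Y84A instead, evoke no response from T cells that readily kill pulsed targets. Your therapy could look useless even with an excellent TCR.

You may wonder why. The cause is unknown. Mouse β2m or the groove changes might disturb the complex, or those constructs might just be poorly expressed. Your choice doesn't depend on the answer, because you can adopt a working design in its entirety.

1. Encode, in order, the human β2m leader, your epitope, a 15-residue glycine-serine linker lacking cysteine, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored heavy chain.

2. Make that heavy chain from HLA-A2 α1 and α2 plus H-2Kb α3 for mouse CD8 binding. Retain Y84 and add H74L, using mature numbering.

3. Express it in B16 and verify surface human β2m by staining. Make a matched line with an irrelevant epitope.

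4. Confirm specific killing and cytokine release in culture, since staining doesn't demonstrate recognition. If you compare TCRs, include a nearly nonbinding one, as weak receptors can react somewhat to this trimer.

5. Should the assay be negative, test the same T cells side by side on trimer cells and on B16 expressing the untethered hybrid, pulsed with 10 µM NY-ESO-1 C9A peptide. Give both targets IFN-γ first and use two T cells per target. Specific killing restricted to pulsed cells points to the construct.

B16 tumors with this design grow normally in your transgenic strain without preconditioning, and transferred T cells with an affinity-optimized TCR slow their growth and extend survival. Schedule the first cohort as soon as your line shows specific recognition in culture.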